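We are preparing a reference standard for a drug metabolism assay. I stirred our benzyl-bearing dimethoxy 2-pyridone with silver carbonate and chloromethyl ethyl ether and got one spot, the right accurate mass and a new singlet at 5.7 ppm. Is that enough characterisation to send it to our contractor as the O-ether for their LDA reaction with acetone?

That singlet and mass arise whether the ethoxymethyl group lands on oxygen or nitrogen. Despite silver's reputation, this reagent has probably given you the N-isomer, which can colour normally with LDA and still fail to add. Hold the shipment and record a carbon spectrum, looking for the methylene near 91 ppm (oxygen) or at 71–78 ppm (nitrogen). If it is N-bound, repeat the protection without silver, using diisopropylethylamine in DMF, which should favour oxygen severalfold. Few substrates support this, so recheck the purified product and request a small test addition.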